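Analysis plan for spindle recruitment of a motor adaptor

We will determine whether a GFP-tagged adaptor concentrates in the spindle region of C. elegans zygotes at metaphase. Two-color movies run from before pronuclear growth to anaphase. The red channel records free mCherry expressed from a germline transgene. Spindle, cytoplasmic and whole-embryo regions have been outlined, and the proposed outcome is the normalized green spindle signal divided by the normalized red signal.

A ratio measures enrichment faithfully only when its reference does not itself concentrate in the measured region. That condition fails with injected dextran, which gathers around the spindle after nuclear envelope breakdown and can cancel a real signal. Experiments needing an injected polymer should therefore start with polyethylene glycol. Our reference is free mCherry, and free fluorescent proteins do not show this accumulation. We will use the proposed ratio without adding a tracer.

After subtracting camera background and masking centrosomes, we will divide each channel's mean metaphase spindle intensity by its mean embryo intensity before pronuclear growth. Calling these values N, we will calculate E = N_adaptor/N_mCherry for each embryo. We will report mean E with a 95% confidence interval, treating embryos as the replicates, and display both N values so that readers can see the size of the correction.

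An interval wholly above one will indicate enrichment beyond passive filling, without implying specific binding. Because mCherry enters intact nuclei, we will draw no conclusions from it about entry timing.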